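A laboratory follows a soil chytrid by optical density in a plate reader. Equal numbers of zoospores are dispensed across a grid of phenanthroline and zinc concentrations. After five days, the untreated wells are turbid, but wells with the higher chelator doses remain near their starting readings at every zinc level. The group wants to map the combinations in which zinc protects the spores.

Begin with what produces the signal. Within the reader's linear range, blank-corrected density is approximately D = b + kNv(G − 1). Here b is the inoculum's signal, k is the signal per spore, N is the number seeded, v is the viable fraction, and G is the survivors' fold increase in biomass.

Under complete arrest, G = 1, so D = b for any v. Zinc could greatly improve survival without changing the reading. To make v matter, we must let G exceed one, which means removing the chelator. The procedure follows from this.

1. Include duplicate solvent, metal, chelator and combination wells from three or more independent harvests. Start with 4, 20 and 100 µM phenanthroline and 100 µM ZnCl₂, added together. Reduce zinc if it inhibits growth alone, and examine specificity with 20 mM MgCl₂ or CaCl₂.
2. Record day 5 densities, and continue even with flat readings.
3. Exchange every well into medium without chelator or added metal. Recover loose spores by gentle centrifugation, return them and check retention microscopically, since losing spores mimics killing them.
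4. Read again on day 9 with unchanged volumes and settings, allowing slow growers longer. Confirm that turbidity comes from sporangia rather than precipitate.
5. At each dose and time, calculate P = D(combination) − D(chelator alone). Fit metal, chelator, time and their interactions, with wells nested in harvests as random effects, and adjust for multiple comparisons. Density is not a proportion, so use a linear mixed model and check its residuals.

Positive P on day 5 indicates supported growth, whereas positive P only on day 9 indicates preserved capacity to recover. If both groups rebound equally, raise the chelator dose. If neither does, reduce the dose or duration.

Delayed protection has limited supporting evidence, so pilot these conditions in your species. Because metal can simply bind the chelator, P identifies no particular enzyme target.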